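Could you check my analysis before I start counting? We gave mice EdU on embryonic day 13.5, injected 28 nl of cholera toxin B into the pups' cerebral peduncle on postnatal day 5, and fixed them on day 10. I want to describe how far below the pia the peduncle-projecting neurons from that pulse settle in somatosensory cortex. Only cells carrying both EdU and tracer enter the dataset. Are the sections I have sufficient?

The usual approach is to identify extra-telencephalic neurons by subcortical tracing, and its flaw appears when everything unlabeled is called intra-telencephalic. Small injections favor neurons born on day 13.5 and miss the non-callosal day 12.5 cohort, so that rule can invert the apparent birth order. Comparing the classes that way would need replacing with callosal saturation before pruning.

You include only double-positive cells from one birth date. Each has direct evidence of its projection, and you assign no identity to unlabeled cells. Your sections are sufficient, so go ahead as planned.

First, verify that each deposit is centered on the peduncle. Choose matched somatosensory sections on the injected side, and apply consistent EdU and tracer thresholds. Confirm in optical sections that both signals belong to the same neuron. Measure its distance from the pia along the radial axis, and divide by local cortical thickness. Finally, summarize the depths within each pup before combining animals, and describe the population as peduncle-traced neurons labeled on embryonic day 13.5.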